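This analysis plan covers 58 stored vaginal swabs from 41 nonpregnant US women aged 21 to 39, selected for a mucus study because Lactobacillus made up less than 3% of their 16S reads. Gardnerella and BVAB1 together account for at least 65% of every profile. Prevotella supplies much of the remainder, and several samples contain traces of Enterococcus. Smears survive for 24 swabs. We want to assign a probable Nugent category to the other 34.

We will use the ordinary morphotype reading and predict 7–10. A shortage of Lactobacillus reads would not justify this alone. When Gardnerella and BVAB1 are also scarce and Enterococcus or Staphylococcus dominates, smears most often fall at 0–3, below what the points suggest. Here, Gardnerella and BVAB1 make up most of every profile, so that exception does not arise. Traces of Enterococcus do not change the prediction.

1. We will confirm that each profile and surviving slide is linked to the correct woman and visit, and that taxon names are consistent across sequencing runs.

2. We will translate the abundant taxa into scored forms. Lactobacillus corresponds to large Gram-positive rods, Gardnerella and Prevotella to small Gram-variable or Gram-negative rods, and BVAB1 to curved rods.

3. We will add the expected points. Few or no lactobacilli give three or four, numerous small rods give about four, and curved rods add up to two. We will record only the high category, because sequencing proportions cannot provide the counts per field needed for an exact score.

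4. A microscopist without access to the profiles will score the 24 surviving smears, mixed among unrelated slides. The categories will be 0–3, 4–6 and 7–10.

5. We will tabulate those readings against the prediction, giving numbers of both women and swabs, because repeat swabs from one woman are not independent.

6. Any slide scoring below 7 will be examined again for staining quality and cell counts before we suspect an error. A confirmed reading will stand.

7. The 34 swabs without smears will be reported as probably high and clearly marked as inferred. We will not treat that label as a clinical diagnosis. Before comparing our results with other work, we will check whether its high category begins at 7 or 8.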